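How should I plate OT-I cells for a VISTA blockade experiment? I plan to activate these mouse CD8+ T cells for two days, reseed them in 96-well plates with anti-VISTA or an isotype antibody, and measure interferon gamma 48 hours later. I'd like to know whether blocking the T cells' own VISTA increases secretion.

Most people would split to around 1 × 10⁶/mL, but that removes your antibody's target. Below about 3 × 10⁶/mL in these plates, activated mouse CD8+ cells lose surface VISTA within 24 hours. Dense wells keep it for at least 72.

Hold both groups at 3 × 10⁶ live cells/mL throughout. Conditioned or oxygen-depleted medium may be what sustains expression, so carry some old medium over and restain the day after any feed or wash. Run a flow stain just before dosing, and add antibody once you see clear VISTA.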